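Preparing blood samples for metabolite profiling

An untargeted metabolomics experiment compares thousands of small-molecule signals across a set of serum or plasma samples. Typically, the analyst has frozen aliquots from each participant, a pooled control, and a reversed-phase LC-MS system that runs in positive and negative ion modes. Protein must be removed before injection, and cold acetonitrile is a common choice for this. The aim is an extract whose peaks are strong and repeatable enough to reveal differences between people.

Bring the sample to 1% (v/v) formic acid before adding acetonitrile. Solvent alone removes protein well, but can leave weaker, more variable signals. The likely, though unproven, explanation is that hydrophobic metabolites follow their carrier proteins into the pellet unless acid first releases them. Internal standards added with the solvent can miss this loss, having never equilibrated with those proteins.

Dose and order matter most. Concentrations below 1% fall short, while going up to 5% adds nothing. Neither acidifying the finished extract nor using an acidic mobile phase recovers the signal. Acid mixed into the acetonitrile works, but slightly less reproducibly.

The solvent ratio, times and spin settings below are conventional starting points.

1. Calculate acid volume as sample volume / (stock percentage − 1). For 50 µL of thawed sample, add 5.6 µL of 10% aqueous formic acid.
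2. Vortex for 30 seconds and keep on ice, giving every tube the same short contact time.
3. Add four volumes of cold acetonitrile, about 220 µL, and vortex for 30 seconds.
4. Chill for 30 minutes.
5. Spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant.

Treat blanks and pooled controls identically. Never mix extractions within a study, because the features that distinguish groups can change with the preparation.

The evidence comes from one laboratory and mostly unidentified features, so check the benefit first. Extract at least five replicates of one pool each way and run both polarities. For each feature, calculate the coefficient of variation (CV) as 100 × standard deviation / mean. Adopt pretreatment if intensity rises, more features fall below 30% and 5% CV, and priority analytes are preserved. Expect stronger signals in both polarities and better repeatability mainly in positive mode. Total feature count may dip and should not decide the matter.

Some amino acids, including glutamine and tryptophan, can lose signal. Validate separately for highly polar or acid-labile targets, lipidomics, other solvents and other matrices.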